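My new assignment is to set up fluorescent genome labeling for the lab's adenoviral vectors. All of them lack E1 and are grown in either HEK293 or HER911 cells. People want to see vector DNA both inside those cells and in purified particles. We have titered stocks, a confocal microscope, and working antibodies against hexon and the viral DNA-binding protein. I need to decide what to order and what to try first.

The cell lines settle the shopping list. EdC is familiar from adenovirus work in A549 cells, but it gives no useful viral labeling in either of ours, however well the vector grows. Tuning the copper reaction would be wasted effort.

I therefore need two reagents: 5-vinyl-2′-deoxyuridine (VdU) and acridine orange–6-methyl-tetrazine. The acridine lodges in DNA and greatly speeds the reaction with the vinyl group. A standard tetrazine dye would probably leave me with another blank slide.

I will start on coverslips, giving 50 µM VdU at 16 to 20 hours after infection. After fixing, quenching, permeabilizing, and immunostaining in far-red, I will add fresh probe at 50 µM in PBS for 4 hours at 37°C. Success means that compartments marked by DNA-binding protein are brighter than in stained, infected cells without VdU.

For particles, I will keep VdU present from hour 4 through harvest to catch the late DNA that is preferentially packaged. I should check infectious yield and count the share of hexon spots that stain above unlabeled particles. Nobody has shown that E1 itself causes the EdC failure, so any new line gets its own test.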